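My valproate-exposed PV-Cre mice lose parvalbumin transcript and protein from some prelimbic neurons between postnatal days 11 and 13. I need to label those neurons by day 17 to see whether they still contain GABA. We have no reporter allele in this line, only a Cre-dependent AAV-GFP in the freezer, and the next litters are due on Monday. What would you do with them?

Those neurons may still contain Cre, which would let a virus label them. On day 13, stain exposed and control pups for Cre with parvalbumin protein and, separately, transcript. Calculate each pup's fraction of Cre-positive cells lacking parvalbumin. If exposure raises it without reducing Cre cell numbers, inject at that age with a Cre-dependent herpes simplex vector, since AAV peaks too late. Include Cre-negative controls, and score GABA in all labeled cells, including those without parvalbumin. How long Cre lasts is unknown, so inject earlier if it is missing.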